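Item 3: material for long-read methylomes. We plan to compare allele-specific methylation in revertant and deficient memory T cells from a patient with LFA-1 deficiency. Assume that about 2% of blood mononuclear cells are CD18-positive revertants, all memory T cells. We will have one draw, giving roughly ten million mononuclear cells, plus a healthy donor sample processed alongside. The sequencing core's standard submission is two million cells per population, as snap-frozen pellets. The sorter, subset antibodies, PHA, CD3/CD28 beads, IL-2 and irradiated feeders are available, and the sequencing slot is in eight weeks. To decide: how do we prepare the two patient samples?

Two percent of ten million is 200,000 revertant cells, perhaps 100,000 to 150,000 after sorting. That is far below the core's request, and with feeders, stimulants and eight weeks available, expansion looks like the obvious remedy.

What would it do to the measurement? Reaching two million takes at least four net doublings after strong activation, which remodels T cell methylation. Culture also favors some clones, so allelic patterns peculiar to those clones could masquerade as properties of the population. Would expanding both samples equally cancel this out? Not reliably, because LFA-1 contributes to adhesion and costimulation. The two populations may respond differently to identical culture, confounding the very comparison we want. The healthy donor cannot correct for that, having no deficient cells.

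Do we actually need two million cells? At about six picograms each, the sorted revertants contain 600 to 900 nanograms of DNA, and extraction should leave several hundred. That is within reach of reduced-input, amplification-free long-read libraries, particularly with moderate shearing. The standard submission is probably a comfortable margin for routine extraction. Amplification is no alternative, since it erases methylation.

The remaining risk is thin coverage once reads are divided between haplotypes. That would cost resolution, but its extent would be visible, and neighboring CpGs can be analyzed together. Culture artifacts could not be separated out afterward.

We should sort CD18-positive and CD18-negative memory T cells directly from the fresh draw, using the same memory gates, and snap-freeze both without culture, treating donor memory cells likewise. Before the draw, ask the core to trial its low-input native protocol on about 100,000 healthy memory T cells. If coverage supports calls on each allele, use that protocol at matched input for every sample. If it falls short, send the uncultured pellets to a provider with a better low-input method, accepting regional rather than single-site estimates if necessary.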